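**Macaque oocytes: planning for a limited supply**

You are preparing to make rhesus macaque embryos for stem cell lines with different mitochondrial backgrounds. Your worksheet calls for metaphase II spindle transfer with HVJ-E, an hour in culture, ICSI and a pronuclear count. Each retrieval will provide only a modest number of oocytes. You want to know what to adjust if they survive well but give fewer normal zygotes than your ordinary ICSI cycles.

Compare your planned order with injection before transfer, and include an ICSI-only group. Refining fusion or changing media would leave the order untested. In mouse oocytes, recovery between transfer and ICSI can lower normal fertilization, and some restart meiosis before sperm arrives. Labs disagree on the advantage of injecting first, and it hasn't been established in macaques, so let your own counts decide.

**Check:** Spread oocytes of similar age across the three groups over several retrievals. Tally survival first. Then calculate the fraction of survivors that have two pronuclei and a second polar body, so that lysis is not mistaken for failed fertilization.

**First fix to try:** In the injection-first group, deliver sperm into the intact recipient and proceed directly to spindle removal and donor fusion, using your macaque media and pipettes.

**Decision:** When both transfer groups fall below the control, examine oocyte age, handling and cytochalasin washout. When both match it, leave the worksheet alone. When injection first does better retrieval after retrieval, switch to it for the stem cell work.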